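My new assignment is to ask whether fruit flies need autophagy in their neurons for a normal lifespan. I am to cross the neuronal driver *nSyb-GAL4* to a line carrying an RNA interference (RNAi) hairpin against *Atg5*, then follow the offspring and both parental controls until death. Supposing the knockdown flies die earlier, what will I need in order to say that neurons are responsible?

I need evidence about where knockdown happens. In *C. elegans eat-2; sid-1* worms, the supposedly neuronal *rab-3p::sid-1* transgene makes the intestine respond to RNAi too. That does not tell me how my fly driver behaves, but similar activity would let me mistake a gut effect for a neuronal one.

I will use the driver to target an independently expressed fluorescent reporter, comparing gut cells with driverless controls in young and old flies and correcting for autofluorescence. Extra dimming would reveal leakage. Until I exclude that, I will leave "neurons alone" out of my conclusion.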